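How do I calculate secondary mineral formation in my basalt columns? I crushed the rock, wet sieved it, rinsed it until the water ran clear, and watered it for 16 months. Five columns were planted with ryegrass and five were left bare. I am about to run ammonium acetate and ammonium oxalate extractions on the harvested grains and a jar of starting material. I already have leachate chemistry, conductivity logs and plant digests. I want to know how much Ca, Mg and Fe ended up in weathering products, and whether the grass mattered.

Best answer: Compare the planted columns with the equally leached bare ones, and do not use the jar as a background to subtract. Fresh crushed rock, especially basalt, can yield more to both reagents than weathered rock does, even after sieving and rinsing. Fresh faces, microfractures and clinging fines probably dissolve in the extractants, and leaching wears that reactivity away. Final minus initial yield therefore equals new secondary material minus lost initial extractability, and it can be negative. The grinding explanation is inferred, and there is no transferable correction factor.

1. Extract all solids identically. Each pool in moles is (extract molarity − reagent blank molarity) × extract volume in litres × column dry mass / subsample dry mass.

2. Take the planted mean minus the bare mean, with uncertainty from your replicates. This is the relative effect of the grass and does not give absolute secondary formation.

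3. Show initial and final values side by side as acetate-extractable and oxalate-extractable amounts. Call their difference a net change in extractability. A decline does not rule out precipitation.

4. Separately report cumulative leachate export, less inputs, plus plant uptake as minimum element release. Adding a negative change in extractability would cancel real dissolution. The extractable pools can be so large that a modest background shift rivals this whole sum.

5. Check your logs for an early conductivity pulse, which is consistent with losing highly reactive material. Next time, grains sampled after that pulse might make a better baseline, although this is untested and would miss early precipitates.

6. Before claiming secondary phases, compare extract element ratios with those of the primary minerals and glass, and examine grain surfaces. Supersaturated leachate is not enough. Without independent evidence, report formation as unresolved, with final pools as upper bounds on the secondary material these reagents recover.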